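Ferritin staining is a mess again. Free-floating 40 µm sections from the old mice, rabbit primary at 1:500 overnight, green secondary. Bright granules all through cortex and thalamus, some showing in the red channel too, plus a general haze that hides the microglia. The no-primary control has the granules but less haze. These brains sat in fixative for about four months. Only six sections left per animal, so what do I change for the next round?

I'd switch to DAB detection, unless you need double labelling. The granules are almost certainly lipofuscin, since they appear in both channels and without primary. The haze is probably fixative autofluorescence plus excess primary, and DAB sidesteps both kinds of autofluorescence.

For the next round, I'd make these changes:

- Retrieve in 10 mM citrate, pH 6, at 80 °C for 30 minutes, because four months of fixation masks epitopes. Let the sections cool in the buffer before handling.
- Quench peroxidase with 0.3 to 1% hydrogen peroxide for 20 minutes, then block for an hour or two in 5% serum from the secondary's host with 0.3% Triton.
- Try the primary at 1:1,000 and 1:3,000 for 48 hours at 4 °C, followed by four 15 minute washes with agitation.
- Detect with a biotinylated secondary and ABC, keeping the DAB development time identical across animals.

If you need fluorescence, keep the retrieval and titration, drop the peroxide, and move to a cross-adsorbed far-red secondary, where background is lower. Lipofuscin still shows there, so finish with TrueBlack for about 30 seconds or a little longer for thick sections, rinse in PBS without detergent, and use an aqueous mountant. Sudan Black B at 0.1% in 70% ethanol for 10 to 20 minutes also works, but can add far-red background.

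Pilot on spare tissue with similar age and fixation, or cut two sections into halves. That covers both dilutions, a no-primary control and a no-retrieval comparison. You can also float the coverslips off your failed slides and test the quencher on those at no cost in tissue.

Commit the rest once you see distinct cells with processes and a clean control. Some diffuse ferritin is real, and oligodendrocytes stain strongly, so confirming microglia takes a goat or guinea pig Iba1. If both dilutions stay hazy over a clean control, try another antibody, preferably against ferritin light chain, which microglia favour.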